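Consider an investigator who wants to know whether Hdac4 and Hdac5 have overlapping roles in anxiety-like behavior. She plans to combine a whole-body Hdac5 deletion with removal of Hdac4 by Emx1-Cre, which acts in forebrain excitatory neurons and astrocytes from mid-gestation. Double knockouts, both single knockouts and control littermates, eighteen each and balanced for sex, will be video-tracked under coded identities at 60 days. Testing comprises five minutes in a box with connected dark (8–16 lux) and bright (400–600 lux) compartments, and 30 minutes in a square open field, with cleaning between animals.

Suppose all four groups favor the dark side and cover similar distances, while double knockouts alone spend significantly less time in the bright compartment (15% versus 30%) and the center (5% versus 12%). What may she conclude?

If the anxiety interpretation proved wrong despite sound controls, the fault would have to be something peculiar to the double knockouts that keeps them out of both bright and open spaces.

One candidate is impaired sight or movement, since Emx1-Cre acts in visual and motor cortex and Hdac5 is absent everywhere. However, a motor defect severe enough to halve time in both zones should also reduce distance traveled, and it does not. Poor light perception should weaken the preference for darkness, whereas these mice show a stronger one. Poor acuity might encourage wall following, and painful light sensitivity might increase dark time, but neither readily explains both results. A sensory or motor explanation is therefore unlikely.

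Working further back leads to the breeding. Emx1-Cre can recombine in the germline, which genotyping only for Cre and the floxed allele may miss. Complete loss of Hdac4 causes conspicuous runting, skeletal defects and early death, so it would hardly pass unnoticed among normally mobile 60-day-old mice. One globally deleted copy could go unseen, but that would affect where the genes are said to act more than whether they interact. A PCR for the deleted allele in existing ear or tail DNA would settle it.

She may conclude that combined loss of Hdac5 and Emx1-lineage Hdac4 increases anxiety-like behavior in two tests, without a gross locomotor change, while neither loss alone has a detectable effect. This is the expected pattern for overlapping, mutually compensating roles, with the Hdac4 by Hdac5 interaction as its formal test. The overlap is functional: the design does not establish that the proteins share targets or act in the same cells, or whether they are needed during development or in adulthood.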